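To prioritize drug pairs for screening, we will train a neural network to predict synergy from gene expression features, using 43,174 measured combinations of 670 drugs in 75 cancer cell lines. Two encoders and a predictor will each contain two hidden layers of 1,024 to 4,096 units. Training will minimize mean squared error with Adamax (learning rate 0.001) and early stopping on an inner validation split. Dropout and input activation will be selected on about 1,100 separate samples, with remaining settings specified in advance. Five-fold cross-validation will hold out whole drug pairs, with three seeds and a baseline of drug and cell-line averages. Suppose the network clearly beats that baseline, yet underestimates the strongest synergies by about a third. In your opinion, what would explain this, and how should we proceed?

Consider what a cell contributes to your data. Its expression is typically profiled untreated. In the screen, it is plated, recovers and then meets two drugs. Within minutes to hours its targets are inhibited, over hours it induces compensating pathways, and over days it recovers, arrests or dies. Strong synergy often arises when one drug blocks its escape from the other, a state that baseline expression only partly foretells. Small differences in density or waiting time can also tip cells near that threshold, so the highest measured scores include some luck.

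Squared-error training predicts the average outcome for similar inputs, pulling rare, partly unpredictable extremes towards the middle. Selecting the largest observations adds regression to the mean. Together these can easily explain a third.

Could untuned width, depth, batch size or optimizer be responsible? They would have to cause substantial underfitting, which is unlikely with this much capacity, a sensible learning rate and early stopping. Tuning would probably bring modest gains.

I would read this as ordinary shrinkage and proceed with ranking pairs. Check top-ranked hit rates on held-out pairs, and bin by predicted score to assess calibration, recalibrating on validation data only if those bins are biased. Then confirm the leading candidates with fresh dose matrices.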